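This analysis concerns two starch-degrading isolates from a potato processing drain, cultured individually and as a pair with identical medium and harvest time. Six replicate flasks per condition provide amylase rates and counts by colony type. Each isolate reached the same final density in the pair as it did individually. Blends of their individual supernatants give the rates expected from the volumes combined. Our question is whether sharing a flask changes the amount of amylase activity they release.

We will use ordinary per-cell scaling. That approach creates false interactions when activity saturates with density and a strain's population differs between monoculture and coculture. For a curve with half-saturation density K, it multiplies the correct contribution by (K + paired density)/(K + individual density). Both isolates kept their densities, so this factor is one whatever K may be, and measuring density curves would not alter the prediction.

For each isolate, we will divide its monoculture rate by its monoculture count and multiply by its count in the pair. Adding the two contributions gives the expected activity, which here equals the sum of the monoculture rates within counting error. The supernatant blends support this addition.

We will subtract the expectation from the observed paired rate and obtain an interval by resampling flasks, keeping each flask's counts and rate together. An interval excluding zero will be reported as an apparent change in secretion. Total activity alone will not establish the mechanism behind such a change.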